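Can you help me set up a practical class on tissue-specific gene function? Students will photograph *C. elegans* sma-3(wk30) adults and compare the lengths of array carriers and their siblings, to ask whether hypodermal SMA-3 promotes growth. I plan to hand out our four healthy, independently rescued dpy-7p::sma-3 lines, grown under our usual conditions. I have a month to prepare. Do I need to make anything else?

You need no new constructs. The time to worry is when a collagen-promoter array leaves sma-3 mutants short and someone takes that as excluding the hypodermis. The rol-6 construct can fail that way and still improve rescue with pharyngeal partners, which is why a fresh project would start with elt-3 and test combinations. Labs differ in how well these drivers perform, so each should check its own.

Your four healthy, rescued lines already supply that check. The dpy-7 promoter does rescue sma-3 in some hands, and yours are among them. Replacing it would spend your month on a problem you don't have.

Set up timed egg lays at 20°C so that the animals are 120 hours old for the class, with a 96-hour set if the timetable permits. Have students identify carriers by the array marker, trace body length on calibrated images, and compare them with non-carriers from the same plate, line by line. Add wild-type plates so they can see how complete the rescue is. Run the practical with the lines you have.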